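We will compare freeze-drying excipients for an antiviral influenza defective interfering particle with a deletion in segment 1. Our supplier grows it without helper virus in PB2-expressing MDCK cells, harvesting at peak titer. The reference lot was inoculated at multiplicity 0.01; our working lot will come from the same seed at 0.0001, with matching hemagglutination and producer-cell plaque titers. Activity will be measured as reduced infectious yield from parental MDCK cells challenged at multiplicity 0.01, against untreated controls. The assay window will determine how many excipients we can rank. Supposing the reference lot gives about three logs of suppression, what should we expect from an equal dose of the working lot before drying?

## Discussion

Matching titers make three logs the tempting expectation, but it depends on what those titers count. Hemagglutination measures particles regardless of their genomes. Plaques on producer cells measure units that can spread when PB2 is supplied. Neither directly measures the deleted segment 1, which is what you need for replication interference.

In the producer cells, that segment contributes no essential protein, because the cell provides PB2. A particle lacking it but carrying the other seven segments could therefore still multiply, agglutinate red cells and form plaques. Packaging favours a complete set of eight, and the short RNA replicates well, so both effects help retain it, but neither guarantees retention.

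The inoculum now matters. At 0.0001, the seed needs more rounds of amplification, with more of them begun by single particles. A lineage that drops the segment can keep spreading, with little early coinfection to restore it. The working lot could thus reach the same titers with fewer particles carrying the interfering RNA. Low multiplicity should limit new defective segments, but that does not protect the one you want. Decay during a longer culture worries me less, given the peak harvest and matching plaque titers.

In parental MDCK cells, particles without that segment cannot compete through it, and any interferon they induce is unlikely to make up the difference. Cells left unprotected can then amplify the challenge over several cycles, so a moderate fall in carriers could cost much of your window.

I would expect less than three logs, possibly only one or two. I am moderately confident of the direction and much less sure of the size. Ask for the working lot to be grown at 0.01, and before committing it to drying, run a dilution series against the reference in your suppression assay. Set the dose and number of excipients from that measured window.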